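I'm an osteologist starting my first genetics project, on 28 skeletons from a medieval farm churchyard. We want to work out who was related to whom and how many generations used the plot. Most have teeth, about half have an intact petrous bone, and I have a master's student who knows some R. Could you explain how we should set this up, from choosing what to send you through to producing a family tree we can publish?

I'd sample all 28, screen cheaply, then generate genome-wide data from those that work. Allow about a year.

1. Arrange permissions and a dedicated ancient DNA laboratory. I can't receive samples, but can help with code and results.
2. Send one petrous per person where available, otherwise a tooth with intact roots. Loose ear ossicles are an excellent, less destructive alternative. Photograph first, wear gloves, don't wash anything, and reserve material for dating.
3. Request partial UDG libraries and about five million screening reads each to assess preservation.
4. Shotgun sequence good libraries to around 1×, and use SNP capture for those low in human DNA. Ask for BAM files, genotypes, contamination estimates, sex, and mitochondrial and Y haplogroups.
5. Have your student run READv2 and KIN, which reach about third degree, then ancIBD on well-covered, imputed genomes for distant links. They should learn Linux on published data while waiting.
6. Confirm first-degree pairs with mismatch plots along the chromosomes and, where coverage allows, ancIBD, since mistaking parent and child for siblings merges two generations. Parent and child share DNA throughout, while siblings have long unshared stretches. Build outwards from parent and child pairs, checking against age at death and stratigraphy.
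7. Radiocarbon date across the tree and unrelated burials, with stable isotopes to detect fish consumption, which makes dates too old. The tree gives a minimum generation count, while the dates estimate total use.

Publish with uncertain links marked, alternative trees described and raw reads deposited in the European Nucleotide Archive.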